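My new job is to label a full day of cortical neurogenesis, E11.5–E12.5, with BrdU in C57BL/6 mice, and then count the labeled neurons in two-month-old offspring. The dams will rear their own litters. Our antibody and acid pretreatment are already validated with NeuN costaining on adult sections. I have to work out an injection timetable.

Most people would fret about acid spoiling the costain, but that combination is already validated.

I'm more concerned that a short-lived label invites many doses, while my endpoint requires a successful birth and weeks of maternal care. Treatment repeated until nothing escapes labeling can become more than a litter survives.

With EdU in ICR mice, injections of 15 mg/kg every four hours on this day lose practically the whole cohort, although a day earlier more than half survive. The cause is unknown, so with another analog and strain I have only a suspicion. Still, if it holds, I would discover it at delivery, with all my dams already treated.

So I'll find a survivable timetable before optimizing coverage. I'll start with four injections six hours apart, the spacing that gives viable ICR pups and about five times single-pulse labeling with EdU. The BrdU dose needs its own pilot. I'll treat a few dams on exactly this day, record stillbirths and abandonment through nursing beside untreated litters, and compare newborn labeling with a single-injection control. Heavy losses will mean fewer injections, further apart.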